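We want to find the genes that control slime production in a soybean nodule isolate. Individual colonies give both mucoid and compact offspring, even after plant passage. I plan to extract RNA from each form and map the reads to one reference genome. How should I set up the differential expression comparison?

Single colonies that keep yielding both forms can contain two different bacteria, even after plant passage, so your expression contrast could be comparing organisms. First vortex single colonies at top speed for five minutes in buffered sodium deoxycholate, dilute enough that both forms survive. This has worked after streaking failed, though the detergent's own contribution is unknown. Plate dilutions, wait at least a week, then replate each form and compare BOX-PCR fingerprints. If they breed true and clearly differ, identify each organism and redesign the experiment before extracting RNA.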